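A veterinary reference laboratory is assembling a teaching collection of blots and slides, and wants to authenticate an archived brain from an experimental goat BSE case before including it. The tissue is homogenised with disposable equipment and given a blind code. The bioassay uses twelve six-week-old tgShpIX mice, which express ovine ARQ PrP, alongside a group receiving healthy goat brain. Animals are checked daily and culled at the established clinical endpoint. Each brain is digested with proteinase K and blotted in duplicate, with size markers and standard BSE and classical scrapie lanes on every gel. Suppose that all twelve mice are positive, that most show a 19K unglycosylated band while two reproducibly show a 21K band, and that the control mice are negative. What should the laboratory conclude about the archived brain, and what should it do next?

Transmission to all twelve mice, with negative controls, shows that the archived brain contains infectious prions, and the predominant 19K band is compatible with BSE. The two 21K brains invite the conclusion that the goat also carried classical scrapie, but that does not necessarily follow.

A gel artefact is unlikely because the difference is reproducible and both standards run on every gel. Disposable equipment, blind coding and negative control mice argue against laboratory contamination or spontaneous disease, although they cannot exclude something introduced when the goat was inoculated or sampled. A minor scrapie component in the original tissue therefore remains possible.

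The material on the blots, however, is almost entirely mouse-made ovine PrP, produced through many rounds of templating in a new host. Prions can change conformation during such propagation, and a variant arising early in one animal can come to dominate its brain. Even with closely matched goat and sheep sequences, the transgenic mouse provides a different cellular environment and expression pattern. An authentic BSE inoculum could thus plausibly yield 19K in most recipients and 21K in a few. Healthy goat brain cannot test this, because it supplies no prion to change, and the BSE standard on the gel has not gone through this passage. Passaging the two discordant brains again would characterise what they now contain without establishing where it arose.

The laboratory should record the result as compatible with BSE, with a minority 21K phenotype of unresolved origin, and should not relabel the goat as mixed or contaminated. It should next blot the archived tissue itself beside the standards, using a core antibody and an N-terminal antibody such as P4. A 19K, predominantly diglycosylated pattern with weak P4 binding would justify inclusion as the documented BSE case, though it could not exclude a trace second strain. A clear P4-reactive 21K component would justify withholding it.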